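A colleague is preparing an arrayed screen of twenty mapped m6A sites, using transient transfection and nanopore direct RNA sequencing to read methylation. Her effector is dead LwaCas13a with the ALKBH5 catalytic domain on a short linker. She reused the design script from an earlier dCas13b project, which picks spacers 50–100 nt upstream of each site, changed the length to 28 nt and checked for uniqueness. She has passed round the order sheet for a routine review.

The guides need redesigning before she orders. Her script assumes another editor's reach, whereas this fusion generally needs its spacer across the methylated adenosine, despite ALKBH5's preference for unpaired RNA. Changing the delivery or readout does not extend that reach, so the screen could return misleading negatives throughout. For each site, she should reverse-complement a unique window from −14 to +13 and add one or two other overlapping windows. Because the boundary has been tested at few positions, she should retain several upstream guides as probable negatives to confirm it.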